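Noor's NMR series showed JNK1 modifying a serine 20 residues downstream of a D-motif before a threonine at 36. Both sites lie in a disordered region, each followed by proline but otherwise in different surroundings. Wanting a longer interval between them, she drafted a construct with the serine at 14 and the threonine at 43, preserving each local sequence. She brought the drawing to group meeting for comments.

The review advised against spending a preparation on this redesign. Noor had read the original order as a distance effect, although her sites also differ in sequence. Within about 13 to 43 residues downstream, JNK1 rates change little with spacing. They chiefly reflect the flanks and a preference for serine over threonine.

She should keep the present positions and work on the flanks. A version with matched flanks will reveal the separation that the acceptors alone provide. To widen it, she can then pair the serine with efficient flanks and the threonine with less efficient ones. Shifting the threonine upstream is a poor substitute, since that orientation suppresses reaction so strongly that it may remain incomplete.

For each version, she should fit occupancy to p(t) = 1 − exp(−kt), compare r = k_fast/k_slow, and follow the reaction for at least 3/k_slow to confirm that the late site nears completion.

The evidence is narrow and not consistent across laboratories. Moving only the D-motif, with both sites kept in range, would check whether spacing matters in her scaffold.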